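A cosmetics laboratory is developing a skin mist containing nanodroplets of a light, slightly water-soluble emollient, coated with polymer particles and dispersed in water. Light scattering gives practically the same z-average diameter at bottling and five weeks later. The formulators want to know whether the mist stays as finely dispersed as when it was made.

Scattering pools all droplets, and one average cannot specify their spread, so broadening can pass unnoticed. We therefore need to separate sizes.

Under centrifugal acceleration a, buoyancy πd³Δρa/6 balances drag 3πηdv, where Δρ is the density difference and η the aqueous viscosity. Each creaming velocity v thus identifies a diameter, d = √[18ηv/(Δρa)].

Accordingly, measure fresh and stored mist by analytical centrifugation and compare volume-weighted distributions, especially their widths and coarse tails, against replicate variation. Evidence for hidden growth covers few formulations, so let this measurement decide for yours.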